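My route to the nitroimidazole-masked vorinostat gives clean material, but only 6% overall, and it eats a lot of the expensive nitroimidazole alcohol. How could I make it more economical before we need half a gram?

My best bet is to attach the trigger last, by alkylating vorinostat directly, so the expensive alcohol passes through only two steps. Half a gram is about 1.24 mmol. If your 6% is based on the alcohol, that takes 3.2 g, whereas even 30% would need only 0.65 g.

Convert the alcohol to the chloride with thionyl chloride (about 2 equivalents) in dichloromethane, from 0 °C to room temperature. Work it up cold and use it promptly, handling it as a potent alkylator. Stir 2 equivalents of vorinostat with 1.5 of potassium carbonate in dry DMF, add the chloride slowly, and follow by LC-MS at room temperature. Excess vorinostat suppresses dialkylation and is cheap to make from monomethyl suberate. If the reaction stalls, add 0.1 equivalent of sodium iodide before trying heat. Check against your existing material, since the N-alkyl isomer has the same mass.

If you already alkylate directly, a crude LC-MS should locate the loss. Dialkylated product calls for more vorinostat and less base, while regenerated alcohol means drier reagents are needed. A clean crude with poor recovery points to isolation, so precipitate with water and triturate or dry load, checking the liquors before discarding them. If carbonate still disappoints, try deprotonating with 1.0 to 1.1 equivalents of sodium hydride in dry DMF at −5 °C before adding the chloride. This mixture can run away thermally, so keep it small and never heat it.

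If you use the N-hydroxyphthalimide route, suspect loss of the free alkoxyamine first. It is unstable, and cold handling may not rescue it, so switch to alkylation.

Trial the change on 50 mg of alcohol, then run the rest in two batches so that one mishap cannot consume your stock.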